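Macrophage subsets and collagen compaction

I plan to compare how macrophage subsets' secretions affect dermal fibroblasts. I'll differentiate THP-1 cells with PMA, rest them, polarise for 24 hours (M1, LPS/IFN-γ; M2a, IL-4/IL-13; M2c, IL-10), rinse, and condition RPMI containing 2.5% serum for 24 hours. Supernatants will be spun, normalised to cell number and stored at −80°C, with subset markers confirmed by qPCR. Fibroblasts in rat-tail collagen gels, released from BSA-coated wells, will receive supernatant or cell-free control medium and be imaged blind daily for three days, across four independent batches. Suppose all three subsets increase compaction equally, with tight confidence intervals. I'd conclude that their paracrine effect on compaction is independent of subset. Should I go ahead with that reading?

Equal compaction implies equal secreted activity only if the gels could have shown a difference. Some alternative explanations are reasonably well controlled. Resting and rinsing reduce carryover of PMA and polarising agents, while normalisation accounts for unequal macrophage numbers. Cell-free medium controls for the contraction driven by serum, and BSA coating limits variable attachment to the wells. The daily images should also indicate whether the gels match while still shrinking or only at their final size.

Even a responsive gel, however, can report only what reaches it. Does the collected medium contain the secretions that distinguish these subsets? Everything released during the first 24 hours leaves with the rinse. The response to LPS is rapid and largely transient, so much of the M1 output of cytokines such as TNF-α probably falls in that discarded period. A further day without stimulus could yield three similar media from cells whose qPCR markers still differ. The design is therefore biased towards equal compaction, and four batches would simply reproduce that bias.

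Do not adopt the reading until the early secretions have been tested. Collect each subset's 0–24 hour medium and compare it on gels with the 24–48 hour medium, all at 2.5% serum. Include matching cell-free media containing the polarising agents, incubated for the same day, because those agents may change compaction themselves. If the early media separate the subsets beyond what the agents explain, the paracrine effect depends on subset.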